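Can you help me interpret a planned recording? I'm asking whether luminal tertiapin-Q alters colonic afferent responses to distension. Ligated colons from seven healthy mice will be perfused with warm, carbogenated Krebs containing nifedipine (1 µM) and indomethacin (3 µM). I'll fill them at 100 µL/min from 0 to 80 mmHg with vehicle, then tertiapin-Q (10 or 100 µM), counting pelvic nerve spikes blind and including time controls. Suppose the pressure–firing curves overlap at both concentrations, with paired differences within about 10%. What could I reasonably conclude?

I start with what the spikes respond to, which is stretch and tension in the wall, with pressure as a proxy. If tertiapin-Q changed compliance, the same pressure could deliver a different stimulus and conceal an effect on the nerves. But nifedipine already suppresses most active muscle contraction, removing the main route by which a potassium channel blocker would stiffen the wall. Masking would also need a mechanical change that offset the neural one across the whole ramp at both concentrations, which seems unlikely. Since filling is fixed at 100 µL/min, I can check this from the same traces, because similar times to each pressure mean similar volumes.

Next I wonder whether rundown could hide an increase in firing, given that the drug always comes second. It would have to match that increase closely, and the time controls would show it. If they are stable, I can set this aside.

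Then I ask what I would see if the drug never reached the endings, and the answer is the same overlapping curves. Tertiapin-Q is a charged peptide of roughly 2.5 kDa, and healthy mucus and epithelium could exclude much of it. The luminal concentrations are about a thousandfold or more above its nanomolar potency at sensitive channels, which helps, but tissue exposure remains unknown. That limits any claim about the channels, although it leaves the question about luminal application answered.

I would conclude that luminal tertiapin-Q at 10 or 100 µM has no appreciable effect, to within about 10%, on the overall pelvic afferent response to 0–80 mmHg distension in healthy mouse colon with nifedipine and indomethacin present. I would not extend that to inflamed tissue or say that tertiapin-sensitive channels play no part in mechanosensation, which would require evidence that the peptide reached them.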